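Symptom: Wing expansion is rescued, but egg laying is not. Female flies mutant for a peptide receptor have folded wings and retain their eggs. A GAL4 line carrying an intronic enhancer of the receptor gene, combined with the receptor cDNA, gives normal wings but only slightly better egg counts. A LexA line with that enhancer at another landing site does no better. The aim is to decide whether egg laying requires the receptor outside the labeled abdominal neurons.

Count eggs from females carrying each driver alone before searching for other neurons. Use animals with normal receptor function, no effector and the rescue copy number, alongside background-matched females without the driver.

The intronic fragment may itself suppress laying, which could conceal even a complete rescue. Normal wings do not exclude this, because interference can affect just one trait. Nor does the LexA result, because the fragment moved along with the new activator.

If both drivers reduce laying, suspect their shared DNA. Another enhancer in the same vector and site helps exclude vector effects. Then choose a driver from an unrelated locus, verify that it overlaps the receptor-expressing abdominal neurons, and confirm that it leaves laying intact. Repeat rescue and knockdown with the same effectors and with the intronic construct entirely absent. Full rescue, plus egg retention after knockdown, supports action in the new driver's cells.

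If the drivers alone lay normally, investigate coverage, timing, dose, isoform and background. Evidence for this artifact is limited, so let your own controls decide.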